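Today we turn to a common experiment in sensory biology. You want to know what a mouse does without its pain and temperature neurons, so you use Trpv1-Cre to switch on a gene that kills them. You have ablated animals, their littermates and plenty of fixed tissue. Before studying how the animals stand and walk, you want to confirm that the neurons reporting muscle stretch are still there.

Where should you look? Habit says lumbar ganglia and a leg muscle. But proprioceptors differ molecularly according to the muscle they serve, and some serving the back express Trpv1 before birth. Cre makes that early expression count permanently.

Back-type cells are about a tenth of lumbar proprioceptors and six tenths of mid-thoracic ones. Multiply each share by the fraction killed. If half die, lumbar counts slip by 5%, thoracic counts fall by 30%, and the leg looks perfect.

So make three comparisons against littermates. First, count neurons positive for parvalbumin and Runx3 at T6-T9 and, separately, at L3-L4. Second, stain erector spinae and a leg muscle for VGLUT1 and neurofilament, and record absolute numbers of innervated spindles and tendon organs. Third, count VGLUT1 boutons on ChAT-positive motor neurons, keeping the median column, which these back afferents contact, apart from the lateral column, which drives limbs.

The actual loss and its effect on posture remain uncertain. A reporter cross will tell you what fraction is at risk at each level.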